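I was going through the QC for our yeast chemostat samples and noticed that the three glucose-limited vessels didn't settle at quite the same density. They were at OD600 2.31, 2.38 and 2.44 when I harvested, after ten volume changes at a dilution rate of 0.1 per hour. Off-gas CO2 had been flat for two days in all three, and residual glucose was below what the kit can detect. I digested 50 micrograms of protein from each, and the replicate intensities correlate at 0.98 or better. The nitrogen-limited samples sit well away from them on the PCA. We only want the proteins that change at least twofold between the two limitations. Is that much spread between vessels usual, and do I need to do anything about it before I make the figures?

Yes, that spread is usual, and you don't need to do anything about it. Your densities have a coefficient of variation under 3%, about what diluting and reading an OD sample can produce alone. Ten volume changes, flat CO2 and undetectable glucose all support a glucose-limited steady state, and digesting equal amounts of protein removes the small difference in biomass.

Keep all three vessels and make the figures, pairing your twofold cutoff with a 5% FDR threshold. In the methods, report the harvest OD600 as 2.38 ± 0.07 (mean ± SD, n = 3).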